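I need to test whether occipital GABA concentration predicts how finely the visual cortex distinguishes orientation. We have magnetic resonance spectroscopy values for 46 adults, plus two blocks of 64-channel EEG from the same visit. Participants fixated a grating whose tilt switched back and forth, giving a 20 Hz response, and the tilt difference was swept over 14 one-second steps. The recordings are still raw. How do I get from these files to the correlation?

Your correlation depends on repeatable individual thresholds, because measurement error pulls it toward zero. Give particular care to the EEG reference. A whole-head average retains most of the background shared by posterior electrodes and may add distant muscle activity. If the response is focused at Oz, a small occipital reference can discard proportionally more noise than signal.

1. Repair bad channels, since one faulty electrode would make up a fifth of the new reference. Check on an average-referenced map that the 20 Hz peak is compact and near Oz. Broad or lateralized responses, or noise that is mostly independent across electrodes, may erase the advantage.

2. Subtract the mean of Oz, O1, O2, POz and Iz from all channels. Oz becomes 0.8 times its difference from the mean of the other four, an approximate Laplacian. Smaller amplitudes are expected.

3. Within each block, average the trial waveforms for each step, then extract the Fourier amplitude at 20 Hz.

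4. Calculate z = (amplitude − noise mean) / noise standard deviation, using the bins at 13–18 and 22–27 Hz.

5. Choose each person's electrode with the highest mean z over the seven largest tilts. Never average the five cluster waveforms, because they cancel exactly.

6. Working from large tilts to small, take as threshold the last nonsignificant step for which at least three of the previous four exceed z = 2.33.

7. Rerun everything with the whole-head average. Compare z-scores, failed estimates and between-block ICC(3,1), bootstrapping participants for intervals on the differences. Evidence for the gain is limited, so this check matters.

Settle the reference before looking at GABA. Then average each person's two thresholds, correlate them with concentration, and report their reliability alongside. Describe the outcome as a relationship with an EEG threshold, since a claim about perception would need separate behavioral validation.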